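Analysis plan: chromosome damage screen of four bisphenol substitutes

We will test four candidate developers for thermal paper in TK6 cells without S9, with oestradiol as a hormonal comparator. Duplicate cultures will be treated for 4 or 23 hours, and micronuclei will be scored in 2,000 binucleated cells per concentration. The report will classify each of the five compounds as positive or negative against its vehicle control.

Oestradiol will also receive a 48-hour exposure. In TK6 cells it is negative after 4 or 23 hours but induces micronuclei at 40 µM and above after 48 hours, so the two routine arms would misclassify our comparator.

The added arm will have its own vehicle control and concentrations similar to the 23-hour series, covering 40–60 µM. After washout, cells will spend 23 hours in cytochalasin B at 4.5 µg/ml. Parallel cultures without cytochalasin B will supply relative population doubling, calculated as 100 × treated doublings ÷ vehicle doublings. Only concentrations remaining above about 50% will enter the classification.

It is not established that bisphenols share this delay, nor how often prolonged treatment wrongly flags non-carcinogens. A candidate will therefore receive the longer exposure only for a specific reason, such as a positive after long treatment in another cell line.

Without such a reason, candidates negative in both routine arms will be reported as negative. Oestradiol will be classified only once its 48-hour arm has been scored.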